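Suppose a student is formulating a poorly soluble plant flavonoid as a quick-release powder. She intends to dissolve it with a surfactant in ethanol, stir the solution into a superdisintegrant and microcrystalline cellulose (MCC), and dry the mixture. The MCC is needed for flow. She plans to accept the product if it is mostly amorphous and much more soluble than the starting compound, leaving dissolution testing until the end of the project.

**1. Would her acceptance criteria identify a quick-release powder?**

No. A powder can meet both and still release slowly. Ezetimibe with croscarmellose and enough surfactant is mostly amorphous and about equally soluble whether MCC goes in before or after drying. Yet putting it in beforehand halves early release, leaving the granules slower than a dry blend, and raising the surfactant level does not rescue them. She should watch for the same behavior in her flavonoid by measuring dissolution from the outset.

**2. How should she make her lead preparation?**

She should dissolve the flavonoid and surfactant in a small volume of ethanol and mix this with the superdisintegrant alone. Next she should dry it, starting with 24 hours at 40 °C if the compound tolerates that, and sieve to a defined range such as 0.297–0.850 mm. Only then should she blend in enough dry MCC to give good flow. The change costs just one blending step, which makes it worth trying with a new compound.

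**3. How should she decide which process to keep?**

She needs a direct comparison, because laboratories working on different compounds reach different answers. Cannabidiol dried onto a large excess of MCC plus silica, with no surfactant or croscarmellose, releases about twice as fast as its dry blend.

Alongside her lead preparation, she should make the same composition dried all together and sieved to the same range, as well as a plain dry blend. She should test equal flavonoid doses of each in triplicate, using a medium suited to the compound and holding temperature and stirring constant. The percentages dissolved at 10 and 45 minutes give the ranking. If either simpler preparation equals or beats the lead, she should adopt it. Otherwise, she should keep adding the MCC after drying.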